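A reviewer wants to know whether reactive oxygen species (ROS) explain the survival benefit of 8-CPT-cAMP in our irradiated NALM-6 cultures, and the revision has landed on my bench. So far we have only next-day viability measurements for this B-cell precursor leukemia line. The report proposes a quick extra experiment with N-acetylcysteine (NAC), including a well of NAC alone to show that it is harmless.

B-cell precursor leukemia cells can tolerate NAC and 8-CPT-cAMP separately yet undergo heavy apoptosis when given both, even unirradiated. This appears unrelated to ROS removal, so the requested experiment could give us a false yes.

I will substitute an hour of pretreatment with 100 μM ascorbate and verify that ROS drops. Toxicity has to be judged from unirradiated wells containing scavenger plus agonist, set beside vehicle and each compound alone. Clear excess death there means choosing another scavenger. Only once that check passes will I ask whether protection weakens.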